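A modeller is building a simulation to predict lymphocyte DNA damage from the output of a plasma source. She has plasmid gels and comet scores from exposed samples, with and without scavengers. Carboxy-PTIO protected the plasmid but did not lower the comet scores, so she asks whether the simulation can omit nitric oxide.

Below saturation, the score with scavenger roughly equals the vehicle score, minus damage prevented, plus damage the reagent causes. One comparison cannot determine both unknowns. The last term can be large despite plasmid protection: carboxy-PTIO can produce about 60% lymphocyte comet damage with or without plasma. It looks harmless or protective in some other systems, so she must measure that term by incubating her own cells identically with scavenger or vehicle, without exposure. Unless those baselines are low and alike, nitric oxide's role remains unknown and these data cannot justify dropping it.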